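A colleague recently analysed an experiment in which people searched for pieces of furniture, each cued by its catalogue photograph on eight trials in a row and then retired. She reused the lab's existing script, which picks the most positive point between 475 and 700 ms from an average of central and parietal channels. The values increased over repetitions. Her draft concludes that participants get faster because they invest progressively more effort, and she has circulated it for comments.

Object photographs evoke a largely negative waveform, and its late frontocentral portion tends to subside with repetition. Her increase could therefore be a negative slow wave getting smaller. A script built for the late positive component cannot tell the difference.

The essential revision is to look at the component before naming it. She should combine all repetitions, with averaged mastoids and a 200 ms pre-cue baseline, then draw separate Fz, Cz and Pz traces and a 475–700 ms scalp map. If a sustained negativity dominates frontocentrally, signed mean voltage at Cz should replace peak picking. A positive value for later presentations minus the first then indicates attenuation, removing her argument for extra effort.

She should also quantify the anterior N2 (Cz, 200–250 ms) and N400 (350–450 ms). Should the late wave mirror the N400 in distribution and repetition pattern, familiarity may explain it.

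The slow-wave label is not firmly established. Any memory claim needs support from performance and from contralateral delay activity (contralateral minus ipsilateral at PO7/8 and P7/8, 300–1000 ms, before search begins).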